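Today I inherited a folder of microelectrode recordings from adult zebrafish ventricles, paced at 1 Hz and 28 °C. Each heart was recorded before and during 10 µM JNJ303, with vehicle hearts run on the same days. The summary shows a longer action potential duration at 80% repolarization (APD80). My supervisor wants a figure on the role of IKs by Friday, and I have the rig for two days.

I need to calculate APD80 − APD25 for every heart first, subtracting the duration at 25% repolarization to isolate the late phase. IKs block should stretch that interval beyond any vehicle drift. If both durations gain the same number of milliseconds, the delay arose early and points elsewhere.

I can't simply label the APD80 bar "IKs". JNJ303 is potent on the human channel, but half-blocking zebrafish Kv7.1/KCNE1 takes more than ten times our dose, so our effect is probably off-target.

I'll spend the rig time removing IKr with 10 µM E4031 for 30 minutes, confirming a stable baseline, and adding JNJ303 with E4031 still flowing. A real IKs effect should grow once that backup is gone. Chromanol 293B at 100 µM will be my comparison, since it blocks the fish channel and its effect should roughly double. I'll also see whether APD25/APD80 falls.

With few hearts I could miss a slight late effect, so I'll plot confidence intervals. If the checks fail, my caption will say that the pattern suggests another target.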